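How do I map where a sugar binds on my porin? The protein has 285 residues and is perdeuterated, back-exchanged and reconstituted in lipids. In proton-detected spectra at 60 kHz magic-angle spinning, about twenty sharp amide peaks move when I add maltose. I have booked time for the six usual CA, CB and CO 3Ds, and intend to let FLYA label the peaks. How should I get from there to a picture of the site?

Best answer: Those labels come from chaining amides through matching carbon shifts. At your size, overlapping amides and similar carbons make the links ambiguous, so automation may label only a quarter of the protein, missing much of your site.

Extend your booking now by one pair: 4D (H)COCANH and (H)(CO)CACONH if trials show enough signal, or 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which link neighboring nitrogens. Either may roughly double coverage, with little gained from further spectra. Evidence is limited, so compare FLYA runs with and without the pair. Verify the labels before mapping them onto your structure.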